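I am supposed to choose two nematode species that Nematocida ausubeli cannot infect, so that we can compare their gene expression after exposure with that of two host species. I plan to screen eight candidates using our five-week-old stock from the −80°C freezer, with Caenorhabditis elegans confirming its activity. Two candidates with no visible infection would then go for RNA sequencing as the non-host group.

The whole expression comparison depends on those non-host labels. Spores frozen this long can infect practically all C. elegans yet miss a marginal host, as happens with Oscheius tipulae, so I could end up sequencing hosts in both groups.

I will screen with equal doses of spores purified within the previous two hours, as the best available precaution, and run the least susceptible known host beside C. elegans. I will order sequencing only for candidates still clear at 120 hours when both controls are infected, and label them "no infection detected".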